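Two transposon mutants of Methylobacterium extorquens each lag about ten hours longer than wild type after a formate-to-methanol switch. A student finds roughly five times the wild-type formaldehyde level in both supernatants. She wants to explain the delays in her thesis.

Only the medium was assayed.

1. Does this establish buildup inside the cells? No. Overloaded cells and leaky cells can both lag and release extra formaldehyde.

2. What should she measure? She should inoculate all three strains near OD600 0.2 and follow viability and Purpald readings of bead-beaten pellets throughout the lag. Internal concentration equals lysate concentration × resuspension volume ÷ total cell volume.

3. What would distinguish the explanations? Internal excess with dying cells supports toxicity. Wild-type levels with steady viability and high external formate suggest carbon loss. Each mutant needs its own verdict.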